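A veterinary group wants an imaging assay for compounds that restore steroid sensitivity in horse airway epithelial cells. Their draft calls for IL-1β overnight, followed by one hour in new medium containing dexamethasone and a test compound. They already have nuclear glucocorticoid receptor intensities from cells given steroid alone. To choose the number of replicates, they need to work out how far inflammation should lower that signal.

The usual calculation borrows a deficit from "sustained" exposure, overlooking that this can include cytokine during the challenge.

Each well experiences two media. Let p and c equal 1 when the overnight and challenge media, respectively, contain IL-1β, and 0 otherwise. If inhibition needs both, it follows their product:

Signal ≈ 100 × (1 − d × p × c).

In lung epithelial culture, the fractional deficit d is roughly 0.3. The draft sets c = 0, predicting about 100%. Adding IL-1β again with the steroid predicts about 70%. Horse cells may differ, so measure all four combinations first.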